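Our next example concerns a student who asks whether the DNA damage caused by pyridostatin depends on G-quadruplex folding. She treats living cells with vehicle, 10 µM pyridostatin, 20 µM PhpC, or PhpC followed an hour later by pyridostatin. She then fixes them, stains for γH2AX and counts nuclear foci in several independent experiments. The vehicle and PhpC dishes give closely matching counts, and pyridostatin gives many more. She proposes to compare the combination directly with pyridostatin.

A count from doubly treated cells includes whatever each compound does on its own. That becomes a problem when the supposed inhibitor adds foci, as PhpC can in pre-extracted, fixed cells stained with azMultiTASQ. There, the extra foci may conceal a weakened response to the ligand, and you must compare the rise over PhpC alone with the rise over vehicle.

Now look at her dishes. She is counting γH2AX, and PhpC alone sits at the vehicle level. Both pyridostatin groups start from the same place, so a difference between their final counts is a difference in the response. Her proposal is right.

She should hold the threshold constant within each experiment, calculate mean foci per nucleus, and compare the combination with pyridostatin in a test paired by experiment. She should report the size of the difference with its confidence interval and show both controls alongside. A reliably lower count would mean that PhpC reduces the damage signal, which supports a role for quadruplex folding. The count need not return all the way to vehicle.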